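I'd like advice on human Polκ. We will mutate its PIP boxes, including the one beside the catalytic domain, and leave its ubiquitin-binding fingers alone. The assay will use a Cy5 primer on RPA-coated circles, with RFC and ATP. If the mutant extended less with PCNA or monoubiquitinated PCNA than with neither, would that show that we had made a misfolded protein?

You would be adding a factor that your enzyme can't hold properly, but that still lodges on its substrate. That can turn a helper into an impediment. For you it would be the loaded clamp, and its effect could get a well-folded protein thrown away.

Human Polη behaves this way. With all three PIP boxes gone, it is inhibited by both clamps, probably through obstruction of the primer end, and its ubiquitin-binding finger cannot stimulate it without a box. For Polκ this is only a suspicion, so don't require inhibition either.

Compare mutant and wild type without PCNA to judge catalytic health, and confirm that the clamps stimulate wild type. Then repeat the mutant's lanes without RFC. If loading causes the drop, it should disappear. Normal basal activity with loading-dependent inhibition would give you no reason to reject the protein.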